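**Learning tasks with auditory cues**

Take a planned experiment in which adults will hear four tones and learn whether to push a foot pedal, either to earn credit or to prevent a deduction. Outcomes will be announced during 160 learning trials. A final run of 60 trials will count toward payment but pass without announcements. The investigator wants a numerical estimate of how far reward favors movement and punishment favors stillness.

The customary analysis averages all 220 trials, which assumes that both stages measure the same thing. With face cues in healthy young adults, this Pavlovian bias is some 40% larger in no-feedback blocks than in the feedback blocks alternating with them. That result is not established for tones or a single closing test, but if it carries over, the average will overstate the bias under feedback.

Splitting the data costs nothing. For each listener and stage, combine accuracies as (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win), where go means pushing. Display the four accuracies too, because successful withholding and missed pushes on loss trials both increase the total. Plot the learning stage in successive segments to expose early guessing. Since no feedback follows the final run, this design cannot cleanly separate feedback removal from elapsed time.

A student may ask, "What lies behind the increase, and would the answer change our scoring?" Reduced perceived control, greater caution and block order are candidates, none of them confirmed. Under any of them, a pooled number could hide a difference between stages. Report each stage, and use the learning stage for comparison with feedback-only experiments.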